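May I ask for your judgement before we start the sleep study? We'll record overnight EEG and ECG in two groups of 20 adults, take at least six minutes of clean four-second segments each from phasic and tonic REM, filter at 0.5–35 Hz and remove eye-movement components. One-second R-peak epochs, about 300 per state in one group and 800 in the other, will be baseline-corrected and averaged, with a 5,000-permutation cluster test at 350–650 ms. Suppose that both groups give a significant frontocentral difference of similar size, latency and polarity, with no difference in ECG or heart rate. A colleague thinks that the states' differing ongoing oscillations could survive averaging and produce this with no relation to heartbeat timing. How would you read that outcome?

Averaging keeps whatever has a consistent phase relative to the R-peak. Everything else shrinks roughly with the square root of the epoch count, so about 17-fold with 300 epochs and 28-fold with 800. Some background always remains, which is why I wondered about the states having different rhythms.

But what would that remainder look like? If it's unrelated to the heartbeat, its sign at any latency will vary randomly between people. Stronger oscillations in one state would make its averages noisier without pushing them consistently positive or negative, and the permutation test already weighs the difference against that variability. I'd also expect the remainder to be roughly 40% smaller with 800 epochs, with no reason to recur at the same latency and polarity in another 20 people.

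So my suggestion doesn't account for that outcome. With ECG and heart rate also matching, I'd read it as a replicated difference in the frontocentral heartbeat-evoked potential between phasic and tonic REM at 350–650 ms. Go ahead as planned.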